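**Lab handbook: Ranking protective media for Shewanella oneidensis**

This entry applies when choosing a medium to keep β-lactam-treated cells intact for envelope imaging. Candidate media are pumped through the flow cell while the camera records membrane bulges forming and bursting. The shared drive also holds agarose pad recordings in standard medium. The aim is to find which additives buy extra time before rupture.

1. Perfuse standard medium as your reference, matching the device, pump rate, drug and switch. Flow alone can prolong bulge lifetimes, so a pad reference could make a useless additive look protective.
2. Mark bulges as detached when they separate or move independently. Loose bulges can linger without growing, whatever happens to the cell.
3. Analyze detachment as an outcome competing with rupture. Deleting those bulges selectively loses longer lifetimes.
4. Rank additives against the perfused reference, showing detached fractions and lifetimes both with and without detached bulges. This exposes apparent protection that comes from shedding.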